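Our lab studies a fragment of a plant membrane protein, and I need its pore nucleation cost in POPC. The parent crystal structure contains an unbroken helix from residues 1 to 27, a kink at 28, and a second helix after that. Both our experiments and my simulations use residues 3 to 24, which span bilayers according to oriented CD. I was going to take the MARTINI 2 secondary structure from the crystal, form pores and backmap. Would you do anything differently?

Your fragment ends before the kink, so the crystal already gives you a continuous helix. I would intervene only if a turn fell within the simulated stretch, where it could let a normally spanning peptide lodge in a U shape and bias the atomistic energies upward. Go ahead with your plan.

Start with the fragments on one face of the bilayer. Drive the nucleation coordinate to 0.7 over 50 ns at 30,000 kJ/mol, then leave 5 µs for them to line the defect. Proceed to 1 in stages of about 0.1, each lasting 500 ns.

Space windows by 0.05 through 0.7 and by 0.025 thereafter, relaxing each for 500 ns. After backmapping, run 50 ns at 5,000 and 10,000 kJ/mol in those respective ranges. Omit the first 10 ns from the weighted histogram analysis. Do this in triplicate, alongside plain POPC.

The workflow has not performed uniformly in other hands, so make sure your fragments actually cross the pore and that the curve flattens as they start lining it.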